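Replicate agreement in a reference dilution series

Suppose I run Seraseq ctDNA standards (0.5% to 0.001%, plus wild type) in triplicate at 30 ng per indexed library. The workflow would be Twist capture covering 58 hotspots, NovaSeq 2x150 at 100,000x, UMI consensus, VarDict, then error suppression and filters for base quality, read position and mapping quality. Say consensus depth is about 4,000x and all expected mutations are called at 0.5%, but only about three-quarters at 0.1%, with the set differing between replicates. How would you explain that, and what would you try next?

Follow one mutant fragment out of the stock tube. It first has to land in your 30 ng aliquot, which holds roughly 9,000 copies of each locus, only about nine of them mutant at 0.1%. It must then acquire adapters, survive cleanups, be captured and yield a usable UMI family. Your 4,000x consensus depth suggests that at best a little under half make it. Once a fragment is lost before amplification, no amount of sequencing brings it back.

That leaves about four mutant molecules per site, varying independently between libraries. With Poisson sampling, the chance of at least two is about 91%, at least three 76%, and at least four 57%. An effective threshold of three families therefore fits your result closely. At 0.5% you expect twenty, so essentially every site passes.

A wild-type fragment could also be damaged or miscopied early and emerge looking mutant. To rival your signal, that would have to produce the specific substitution about once per thousand families. Consensus and suppression typically bring this to roughly one in ten thousand or lower, so error probably sets the calling threshold without driving the dropouts. Noisy sites would also tend to fail repeatedly and show up in your wild-type libraries, whereas your misses move around.

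I would read this as molecular sampling near the detection limit. Check that missed sites have about zero to two mutant families before filtering and that the wild type is clean there. Then raise input to 60–100 ng, scaling sequencing to preserve reads per family. At 8,000x consensus depth, the same threshold should detect about 99% of 0.1% variants. Sequencing the existing libraries deeper will add little, as you already have about 25 raw reads per consensus. Expect only sporadic calls at 0.01% and essentially none at 0.001%.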